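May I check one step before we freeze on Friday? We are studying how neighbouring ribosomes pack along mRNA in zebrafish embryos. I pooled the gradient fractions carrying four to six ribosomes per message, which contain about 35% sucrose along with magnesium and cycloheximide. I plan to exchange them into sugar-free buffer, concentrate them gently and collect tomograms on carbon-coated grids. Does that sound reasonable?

Most people would begin by washing out the sucrose for better contrast, and here that is right. The step becomes risky with isolated subunits, which can aggregate or lose outer rRNA order and are better kept in about 12% during concentration and 1.2% on grids. Your fractions contain polysomes, whose assembled ribosomes are generally reported to manage without it. Do the exchange cold and RNase-free, maintain the magnesium and cycloheximide, and pipette gently. Confirm on a screening grid that the chains are intact, then collect your tomograms.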